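A test proved on one version of its target may depend on a detail that other versions lack. It will then report them as missing, however carefully it is run.

In mixed rat brain cultures, the lectin IB4 marks round microglia brightly but can leave branched ones close to background. Lowering the threshold merely admits the background too. A full count needs an antibody, such as anti-Iba1, that labels both shapes.

In flies, an antibody catalogued against a domain common to Mmp1 splice forms fails to detect one of them, probably because its binding site lies in an adjoining variable region. Testing tagged forms individually exposes the gap. In each case, progress requires examining the overlooked version itself.

**Worked case**

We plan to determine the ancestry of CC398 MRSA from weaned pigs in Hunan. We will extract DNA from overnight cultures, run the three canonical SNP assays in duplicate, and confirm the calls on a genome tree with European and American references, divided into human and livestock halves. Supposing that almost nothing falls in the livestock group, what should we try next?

Both methods define the target by one known version, so they will omit the same relatives and agree with each other. The classic livestock clade is the round microglion or the detected splice form, and any other animal lineage is swept into "human". Deeper sequencing would leave the false impression of recent human-to-pig transmission untouched.

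The likely explanation is China's own animal-adapted CC398 clade, which includes pig MRSA but lies outside the classic clade and has human SNPs. No single replacement marker will do the work of anti-Iba1. Instead, rebuild the recombination-masked core-genome tree with Chinese animal, farm worker and patient genomes. Include methicillin-susceptible isolates, which form most of the regional clade, and abandon the two-way split. Assign isolates to that clade when their placement is supported and their immune evasion cluster (scn, chp, sak) is incomplete or absent. Corroborate with farm markers, particularly tet(L) rather than tet(M).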